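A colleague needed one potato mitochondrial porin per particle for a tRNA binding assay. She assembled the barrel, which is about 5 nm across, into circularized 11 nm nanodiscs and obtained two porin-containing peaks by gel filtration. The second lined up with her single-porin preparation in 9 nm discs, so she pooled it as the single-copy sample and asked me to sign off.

That pool may well contain pairs. Inside a belt that cannot lengthen, a second porin pushes out roughly 45 kDa of lipid, more than its own mass. Two barrels also overfill the 9 nm bilayer of an 11 nm disc, favoring a compact oval. Such discs can trail the singles and run with one-copy discs from a smaller scaffold, so the matching position proves nothing. She should provisionally treat the first peak as single-copy, keep both pools, and count barrels in each by cryo-EM, because this reversal is not established for every protein.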